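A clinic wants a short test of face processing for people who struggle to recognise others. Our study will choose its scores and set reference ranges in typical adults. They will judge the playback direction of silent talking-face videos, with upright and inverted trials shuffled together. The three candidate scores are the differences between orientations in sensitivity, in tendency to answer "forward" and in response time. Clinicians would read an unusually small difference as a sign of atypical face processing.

**Main consideration.** We will check what the scores mean before setting ranges. The upright sensitivity advantage, around half a d′ unit, appears with shuffled or blocked orientations. Shuffled testing also gives a criterion gap of about 0.3 and a slight slowing for inverted faces, but neither is evident with blocks. Simply norming all three could lead clinicians to treat a small gap as a face-processing problem, when ordinary observers show little or none under another arrangement.

**Step 1.** We will allocate adults from a single pool to shuffled or blocked testing. Half of the blocked group will complete the upright block first, and half the inverted block. Trial numbers and exclusion rules will be identical. This matching is essential because it is unknown whether the discrepancy comes from shuffling, practice or the people sampled.

**Step 2.** Both orientations will use the same videos, half played forward within every block, and answers will follow the end of the video. We will code blinks, whose absence lowers sensitivity and increases "forward" answers under either arrangement.

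**Step 3.** For every adult and condition, we will find the "forward" rate for forward videos, H, and for backward videos, F. Using the inverse cumulative normal z, sensitivity is z(H) − z(F) and the criterion is −[z(H) + z(F)]/2. Response times will be log-transformed.

**Step 4.** We will compare orientations on each measure and test each criterion against zero to locate any bias. We will then test the arrangement-by-orientation interaction. A significant gap in one group and a nonsignificant gap in the other will not count as shrinkage.

**Step 5.** A bias or speed gap that reliably shrinks will be reported as design-dependent and will not be offered as a plain index of face processing. One that persists is not explained by shuffling alone and will remain a candidate. If the comparison is inconclusive, only the sensitivity score will proceed to reference ranges and clinical validation.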